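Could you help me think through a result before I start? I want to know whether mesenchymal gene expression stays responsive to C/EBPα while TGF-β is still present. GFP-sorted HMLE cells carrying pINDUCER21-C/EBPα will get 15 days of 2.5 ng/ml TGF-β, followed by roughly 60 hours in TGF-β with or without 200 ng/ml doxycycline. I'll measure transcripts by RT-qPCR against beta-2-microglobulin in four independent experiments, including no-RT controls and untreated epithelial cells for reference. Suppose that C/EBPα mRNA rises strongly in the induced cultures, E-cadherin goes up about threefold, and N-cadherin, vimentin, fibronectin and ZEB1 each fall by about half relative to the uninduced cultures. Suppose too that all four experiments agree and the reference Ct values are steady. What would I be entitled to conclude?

Let's put the two arms side by side. Both get about 17.5 days of TGF-β, but one receives doxycycline as well as C/EBPα, so we should ask whether the drug could move these markers itself. Our 200 ng/ml is roughly 0.4 µM. Mitochondrial effects generally become appreciable around 1 µg/ml and above, while metalloproteinase inhibition and marked shifts in epithelial character usually need several to tens of µg/ml. We are roughly fivefold below the first range and further below the second, so a coordinated two- to threefold change in five genes is unlikely to come from the drug. Empty-vector cells with doxycycline would confirm that.

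Next, could anything run out? Cells consume TGF-β, but 2.5 ng/ml is about 100 pM, against responses that begin at a few pM. With fresh cytokine at induction and normal feeding, both arms should stay exposed. Doxycycline may decline somewhat, but strong C/EBPα expression at harvest tells us that induction held. Allowing roughly 12 hours to build up protein leaves 48 for the response, enough to halve even a transcript with a day-long half-life.

Finally, could we be changing the cell mixture, since C/EBPα can slow proliferation? Halving the mesenchymal share within roughly two or three doublings would take a large growth difference or conspicuous death. Both subpopulations carry the construct, so selection is a less likely explanation than regulation, though our averages cannot separate a partial response in every cell from a strong response in some.

We could therefore conclude that, after 15 days of TGF-β and in its continued presence, mesenchymal gene expression remains responsive to C/EBPα, which shifts these transcripts toward an epithelial pattern. The untreated cells will show how much of the gap has closed. We would not yet have shown direct promoter regulation, durable reversion, or changes in protein or cell behavior.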